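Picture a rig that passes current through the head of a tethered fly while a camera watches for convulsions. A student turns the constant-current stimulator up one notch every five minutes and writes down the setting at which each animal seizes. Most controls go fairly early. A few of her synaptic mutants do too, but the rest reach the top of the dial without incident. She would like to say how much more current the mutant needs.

It may need no more at all. Weak trains can apparently protect a fly against later ones, despite those rests, and more in some genotypes than others. Her early notches may have created the resistance. The evidence is thin and comes from voltage steps, so she should check on her own rig. Randomly divide fresh flies of each genotype between the original sequence and one beginning well above where responders usually seize, with the same maximum. Then compare the fractions seizing. Fixed thresholds predict matching fractions. If skipping the early notches erases the resistance, she cannot call it a high threshold.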